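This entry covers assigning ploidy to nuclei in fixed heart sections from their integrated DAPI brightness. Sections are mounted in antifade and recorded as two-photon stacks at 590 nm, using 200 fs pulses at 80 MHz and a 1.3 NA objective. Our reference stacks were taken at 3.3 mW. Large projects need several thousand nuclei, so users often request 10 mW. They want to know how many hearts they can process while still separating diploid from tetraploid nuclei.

Fading during a stack can distort DNA estimates, so establish the bleaching per finished stack before fixing the sample size.

1. **Start from DAPI's own behaviour.** Take the bleaching exponent b as above 1 and at most 2, and the signal exponent s as about 1.7. Do not assume b = 3. That borrowed value would needlessly shrink the project or inflate a fading correction, pushing nuclei towards higher ploidy.
2. **Estimate the trade.** For power ratio r, fading scales as r^b, frame number as r^(−s) and dose at equal counts as r^(b−s). Tripling power gives 3–9 times faster fading, rather than 27, with up to 6.5 times fewer frames and 0.5–1.4 times the dose. Budget for the high end, or 1.8 if saturation limits the signal gain to fivefold.
3. **Calibrate on spare sections in the project's mountant.** The figures above are calculated from scant evidence, and DNA binding and antifade agents affect the dye.
4. **Measure signal per frame, S, against specimen power.** Fit s on log axes before the curve flattens, which may happen above about 7 mW. Retest at low power, because saturation recovers and bleaching persists.
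5. **Record fading at 3.3, 6 and 10 mW on unexposed fields.** Correct for laser drift, which can mimic fading. Fit the per-frame rate k, taking initial slopes for nonexponential curves. Read b from log k against log power.
6. **Select the fastest power with tolerable k/S.** This ratio gives the bleaching cost of each detected photon. Exponential fading removes 1 − exp(−kN) over N frames.
7. **Validate the ploidy calls at matched counts.** Look for dimming, damage and shifts in the twofold spacing of the peaks. Then divide the available time by the time per heart at that setting.
8. **Recalibrate after changing wavelength, dye, mountant or pulses.** Exponents may not carry over. Compare wavelengths using unnormalised decays, since a faster-fading setting can remain brighter.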